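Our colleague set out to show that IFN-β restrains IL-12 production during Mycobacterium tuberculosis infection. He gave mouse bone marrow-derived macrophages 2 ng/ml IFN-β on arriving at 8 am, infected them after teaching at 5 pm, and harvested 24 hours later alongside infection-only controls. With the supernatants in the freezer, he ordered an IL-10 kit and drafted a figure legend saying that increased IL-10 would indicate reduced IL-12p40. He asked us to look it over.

Nine hours passed between the interferon and the bacteria, and that gap changes the prediction. Leads of 8–12 hours tend to increase IL-12p40 and, less strongly, TNF-α. The suppression he expects belongs to leads of 0–2 hours. Because IL-10 increases on either schedule, his assay could appear to confirm the legend while p40 had actually gone up.

He should measure p40 directly in the frozen samples, together with IL-10, TNF-α and IL-1β. He should then repeat the work with additions 12, 8, 4, 2 and 0 hours ahead of one common infection, washing all wells alike and harvesting them together. Dividing each treated value by its matched infection-only control will show where suppression gives way to enhancement.

This pattern rests on limited culture evidence, so he needs independent repeats, with suppression in the zero hour wells, before describing a reversal. His revised legend should state the lead time and say "IL-12p40", because more of that subunit does not demonstrate more active IL-12p70.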